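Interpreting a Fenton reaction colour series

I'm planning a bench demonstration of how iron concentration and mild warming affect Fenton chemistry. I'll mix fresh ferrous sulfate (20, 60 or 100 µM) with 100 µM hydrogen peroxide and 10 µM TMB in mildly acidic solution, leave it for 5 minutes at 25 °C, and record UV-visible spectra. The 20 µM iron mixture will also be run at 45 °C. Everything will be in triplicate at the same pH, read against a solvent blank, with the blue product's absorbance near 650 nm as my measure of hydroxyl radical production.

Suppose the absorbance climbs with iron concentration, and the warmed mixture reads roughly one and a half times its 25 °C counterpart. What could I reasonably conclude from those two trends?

The obvious reading is that more ferrous iron and a higher temperature both speed up the Fenton reaction, producing more oxidant and therefore more blue TMB in five minutes.

That would be undermined if hydrogen peroxide were making much of the colour by oxidising TMB directly. Although peroxide is a strong oxidant, this reaction is very slow without a catalyst, which is why peroxidase assays can use TMB and peroxide premixed at higher concentrations than yours. With 100 µM peroxide and 10 µM TMB, five minutes should give negligible colour, even at 45 °C. Peroxide is also constant across the iron series, so its direct reaction could not explain that rise.

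By comparison, ferrous iron reacts with 100 µM peroxide with a half-life of roughly a couple of minutes. Your reading therefore falls while the reaction is still under way, when extra iron or warmth should visibly increase the product. The colour is a relative index, since only some radicals reach TMB and the ferric iron formed alongside them can oxidise it too. The factor of 1.5 thus describes the colour yield at five minutes and should not be quoted as a ratio of rate constants.

The straightforward reading holds. Raising iron from 20 to 100 µM increases Fenton oxidation, and warming from 25 to 45 °C gives about 50% more oxidised TMB, both consistent with faster hydroxyl radical production.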